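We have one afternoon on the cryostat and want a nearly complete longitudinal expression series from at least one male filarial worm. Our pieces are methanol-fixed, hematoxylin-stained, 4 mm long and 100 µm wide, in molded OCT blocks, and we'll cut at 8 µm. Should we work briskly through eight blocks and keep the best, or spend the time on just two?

Picking the best of eight relies on chance to level something forty times longer than it is wide. When the tolerance is so narrow, many attempts can all miss, since squaring a container doesn't level its contents.

A 1° lean would cut your twelve possible full-length sections to about three. You might use up all eight worms without getting a series.

Take two, and spend the time re-embedding them in the blade's own plane. Section plain OCT on the chuck until flat, then lock the head and mark the chuck's rotation. Dig out a piece, keeping it cold and removing the old OCT. Rest it fully on that surface, cover with chilled OCT and freeze promptly. Replace the chuck at its mark and let it equilibrate before cutting. Use the first piece as your rehearsal.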